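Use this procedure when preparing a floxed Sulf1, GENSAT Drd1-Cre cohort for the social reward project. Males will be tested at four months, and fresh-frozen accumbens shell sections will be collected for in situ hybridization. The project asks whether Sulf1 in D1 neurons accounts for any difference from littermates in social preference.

1. Collect three conditional, three Cre-negative and three germline-null brains, and process them together so that batch differences cannot mimic loss.
2. Probe the deleted exons, Drd1 and Drd2. In this cross, most shell D2 neurons lose detectable Sulf1 signal along with most D1 neurons, so never use neighboring D2 cells as the normal reference.
3. Choose the threshold from control and null sections, because even nulls show dots. Improve the assay if the two overlap.
4. Score both cell types with genotypes hidden. Record dots per cell too, as the known effect rests on a single weak probe and a one-dot cutoff can conceal partial loss.
5. If the cause matters, measure excision in sorted D2-only cells, expecting a little from stray D1 cells, and test tails for germline deletion. Early Cre activity and downregulation both remain possible. Widespread D2 excision without germline deletion makes adult-restricted D1 deletion the first thing to try, though it is unproven and needs the same validation.
6. Accept selectivity only when D1 cells match nulls and D2 cells match controls. When both decline, write up the phenotype without a D1-only attribution.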